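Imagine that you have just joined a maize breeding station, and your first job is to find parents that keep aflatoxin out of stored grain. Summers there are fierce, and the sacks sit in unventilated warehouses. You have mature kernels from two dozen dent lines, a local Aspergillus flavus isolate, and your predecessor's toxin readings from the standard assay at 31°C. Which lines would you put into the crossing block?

Most of you would sort those readings and take the lowest. After all, 31°C favours toxin formation, so surely it is the toughest challenge. But there are two living things in that flask, and the kernel responds to temperature too. At 35°C its resistance can give way while the fungus is barely slowed. Your best line could then look just like your susceptible check.

So you screen your candidates again, with one set at 31°C and another at 35°C at the same time. Let the warehouse records fine-tune that second number. Use intact, living kernels, equal moisture, one isolate and equal incubation times, with three or more replicates, and do it twice. Analyse log toxin for line, temperature and their interaction. Then judge every line by its poorer performance. If your checks separate at 31°C but come together in the heat, keep that run, because you may be watching resistance fail.

We have little evidence on how widespread this is, and we don't know the mechanism. That is why you test your own lines.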